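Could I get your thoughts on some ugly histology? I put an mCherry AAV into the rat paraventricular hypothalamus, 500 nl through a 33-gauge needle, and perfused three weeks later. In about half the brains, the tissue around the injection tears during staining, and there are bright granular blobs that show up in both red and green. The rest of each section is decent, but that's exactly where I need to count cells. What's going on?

This is most likely a small injection lesion. Macrophages that clear blood and dead tissue fill with autofluorescent granules, which glow in both channels, and the damaged patch tears easily. Look at an unstained section: the same blobs, often yellow-brown in brightfield, confirm autofluorescence.

I'd consider these causes, in order:

1. The injection caused mechanical damage or bleeding. This fits with only half the brains being affected, and pigment or Perls-positive iron along the track supports it. Try 200 to 300 nl at 50 to 100 nl/min, wait ten minutes and withdraw slowly. A glass pipette with a 20 to 40 µm tip is gentler, but if you keep the needle, check it for burrs.

2. The virus dose was toxic. Suspect this if neuronal loss and strong Iba1 staining extend through the transduced area, especially at titers around 10^13 vg/ml or above. Try fivefold and tenfold dilutions. Use Nissl to judge cell loss, since NeuN can be weak in healthy PVN.

3. Handling is enlarging the damage, particularly where the track meets the third ventricle. Clean tears with healthy cells at their edges point this way. Postfix overnight, let brains sink fully in 30% sucrose, and cut at 40 µm.

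If the existing tissue doesn't settle it, compare vehicle, current titer and diluted virus in two or three rats each. Damage with vehicle implicates the injection itself.

To rescue your remaining sections, mount them on charged slides and dry them well before staining. Detect mCherry with an antibody and a far-red secondary, then quench with 0.1% Sudan Black B in 70% ethanol for about ten minutes. Try a spare section first, as it can add far-red background.

Leave green empty to identify debris, and count only cells with a clear DAPI nucleus and no matching green granules. Exclude lesioned PVNs by a rule applied blind to group, because quenching won't correct for lost neurons.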